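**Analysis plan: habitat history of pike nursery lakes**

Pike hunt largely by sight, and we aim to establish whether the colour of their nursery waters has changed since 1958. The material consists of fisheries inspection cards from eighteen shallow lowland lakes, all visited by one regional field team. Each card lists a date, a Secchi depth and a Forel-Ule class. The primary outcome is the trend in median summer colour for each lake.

**Eligible years.** Inspectors may have used the Forel set (1-11) without the Ule set (12-21) and never said so. Fitting all years could then mistake new equipment for browner habitat.

Ahead of outlier screening, we will resolve any separate Ule numbering and pool the lakes. Among visits with Secchi depth at most 2 m, we will tabulate annual blanks, 11s and classes above 11. This provisional cutoff will be tuned against full-scale years. Each year's expected count above 11 will be its number of turbid visits multiplied by the corresponding proportion in full-scale years. Years showing almost none against a large expectation will be classed as probably capped, regardless of documentation.

**Trend estimation.** Testing will begin once Ule classes occur consistently. All visits from capped periods will be omitted, since keeping the clear ones would skew the baseline. Secchi depth will replace colour if the remainder is too short.

**Verification.** Because green blooms can be turbid yet stay below 12, we will compare periods at matched lake, season and transparency. We will report trends before and after exclusion.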